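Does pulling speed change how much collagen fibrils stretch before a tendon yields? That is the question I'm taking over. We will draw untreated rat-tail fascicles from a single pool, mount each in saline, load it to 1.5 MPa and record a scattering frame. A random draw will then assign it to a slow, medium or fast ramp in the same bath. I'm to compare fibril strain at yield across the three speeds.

Before I normalise anything, I want to know whether the groups could have systematically different reference periods. That is the trouble with rat-tail fascicles soaked in 30 mM methylglyoxal. They arrive at the pre-stress with a period some 1–2 nm shorter than controls, so extra strain needn't mean that they end up at a longer one. There, the treatment acts before the reference is measured.

Our order of events is the reverse. D₀ is recorded while every fascicle has had the same handling, and only afterwards does the draw decide its speed. A ramp that hasn't begun cannot alter that frame. Individual starting periods will vary a little, but they fall into the groups by chance, and the usual statistics allow for that.

A real difference in strain between speeds will therefore reflect what happens during the pull. I'll find tissue yield by the 0.2% offset, calculate (D − D₀)/D₀ at that point using each fascicle's own reference frame, and compare the three groups on ordinary fibril strain.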